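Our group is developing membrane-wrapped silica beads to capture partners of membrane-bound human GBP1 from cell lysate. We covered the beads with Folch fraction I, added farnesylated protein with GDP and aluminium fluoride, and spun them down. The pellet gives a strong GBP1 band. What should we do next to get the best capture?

First establish that GBP1 is on the beads. With Folch liposomes it mainly makes unattached discs and stacks, which can sediment unaided, so your bait may be free polymer.

Rewrap the beads in brain polar lipid extract, or include 25% cholesterol in the Folch. Both favour binding, whereas adding charge through phosphatidylserine or PI(4,5)P2 does not.

Reports vary between groups, and beads may behave differently from liposomes. Before adding lysate, spin a bead-free control and require an activation-dependent FRET increase between labelled GBP1 and rhodamine-PE in the bead membrane.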